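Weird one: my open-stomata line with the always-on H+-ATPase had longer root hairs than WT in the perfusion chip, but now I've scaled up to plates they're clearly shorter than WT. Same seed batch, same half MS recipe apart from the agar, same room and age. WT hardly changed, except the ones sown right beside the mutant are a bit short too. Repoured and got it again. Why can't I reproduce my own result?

Your mutant is probably acidifying the agar enough to inhibit its own hairs, so both results could be real. Perfusion carried the extra protons away, whereas on plates they accumulate, and half MS has little buffering. Acid spreading outwards would also explain the short WT neighbours.

1. Check your existing plates with a flat pH electrode or narrow-range strips beside mutant roots, beside distant WT and on bare agar. I'd expect the mutant to be lowest, perhaps below 5.
2. Pour half MS with 0, 2.5 and 10 mM MES, all at pH 5.7 with KOH. The usual 0.5 g/L is only about 2.5 mM and is unlikely to hold this line. Match potassium across the media with KCl, since more MES takes more KOH.
3. Sow each genotype alone, 1 cm apart, and include mixed plates. Measure mature hairs at the same age as in the chip. If buffering rescues both the mutant and its neighbours, you have your explanation.

At 10 mM, I'd expect the mutant's hairs to be longer than WT again. Keep standard plates alongside and report both, since buffer strength can reverse the ranking. If the pH still falls, try more MES, checking that WT grows normally.

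If the pH holds but the hairs stay short, consider local nutrient depletion or a secreted inhibitor. Sow more thinly and transfer to fresh plates a day before scoring only the new hairs.

If plates still don't show the full advantage, keep the chip for phenotyping and compare flow on with flow stopped.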